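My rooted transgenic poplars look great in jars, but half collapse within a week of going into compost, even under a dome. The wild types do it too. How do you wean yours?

I'd lower the humidity gradually over three to four weeks, in a much airier mix than straight compost. Since the wild types collapse too, the weaning is at fault, most likely through water loss, because leaves grown in jars have little cuticle and stomata that barely close.

- Choose plants 4 to 6 cm tall with several young roots of 1 to 3 cm. Loosen the lids for three to five days before potting.
- Wash off all the agar in lukewarm water, as its sugar feeds fungi. Keep waiting plants under wet paper, since they can wilt within minutes.
- Use small, clean pots of fresh peat or coir mixed equally with perlite, moistened and well drained. Cover each plant as soon as it's potted.
- Keep them at 22 to 24°C with 16 hours of gentle light, around 50 µmol/m²/s. Avoid direct sun, which quickly overheats a dome.
- Leave the vents shut for a week, open them gradually in the second, and lift the dome for longer each day in the third. Go back a step if they flag.
- Start quarter-strength feed after two weeks, and remove the dome once new leaves stay firm without it.

To check the cause, unpot a few as they begin to fail. Limp or crisp leaves above a firm stem and white roots mean drying, so check the seal and slow down. A dark, pinched stem base or soft brown roots mean rot, which calls for a drier mix, earlier venting and, if it persists, a damping-off fungicide. If the roots snap off a lump of callus, reduce the IBA to about 0.1 mg/l or omit it. Glassy, brittle shoots need another passage in vented jars before potting.

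If losses continue, give each pot its own clear bag and snip a new hole every couple of days. Keep a copy of every line in culture until its potted plants are growing well.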